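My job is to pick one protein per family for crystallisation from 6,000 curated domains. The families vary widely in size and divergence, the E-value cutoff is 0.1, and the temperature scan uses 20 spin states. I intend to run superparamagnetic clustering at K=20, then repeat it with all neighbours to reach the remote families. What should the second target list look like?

I'm tempted to picture the first list with additions. But a setting that governs every connection also acts on groups that were already right, and can degrade them, probably by linking across their boundaries.

My well-resolved families would be exposed in that way. I expect somewhat wider coverage with less accurate groups, so one target might end up standing for two families.

On limited evidence, the formerly clustered domains can account for most new errors, while the recruits are mostly placed correctly. Discarding doubtful recruits wouldn't repair that. Instead I'll raise K through 2, 6, 20, 64 and all neighbours. After each round I'll lock the assignments and carry forward only the unassigned domains and each leaf cluster's most central member. Before choosing targets, I'll compare coverage and error against plain K=20, using the annotated domains.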